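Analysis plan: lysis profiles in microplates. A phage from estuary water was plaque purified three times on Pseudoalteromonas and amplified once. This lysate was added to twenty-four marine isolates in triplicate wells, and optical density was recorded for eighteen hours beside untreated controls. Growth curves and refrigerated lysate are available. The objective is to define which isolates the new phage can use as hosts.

Growth suppression will initially be attributed to the lysate. Unrelated phages can remain together through repeated purification, and a well may clear when either one attacks. Replicate wells share the stock and cannot expose this.

The assayed lysate will therefore be sequenced and assembled de novo. All well-covered contigs will be reviewed, with reads checked for misassembly and mixed bases. Capsids and whole tails of many intact particles will be measured by electron microscopy and examined for clusters before averaging.

If two genomes and two tailed forms emerge, they will be paired provisionally by comparing the ratio of tape measure gene lengths with the ratio of tail lengths, provided the tails differ well beyond measurement scatter.

Because reduced turbidity alone does not prove replication, the lysate will be plated on each responding isolate, whose identity will be confirmed. Plaques will be typed by genome-specific PCR against uninfected lawn controls. Any members that can be separated will be verified and reassayed.

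A single-phage host range will be reported only when genome, particle and plaque evidence agree, acknowledging that rare contaminants may go undetected.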